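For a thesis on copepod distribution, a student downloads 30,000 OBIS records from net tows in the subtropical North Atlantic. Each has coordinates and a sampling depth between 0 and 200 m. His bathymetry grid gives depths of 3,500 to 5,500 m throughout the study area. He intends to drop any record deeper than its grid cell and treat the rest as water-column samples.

**1. When is this filter costly?**

In shelf-dominated compilations it can remove about half the records with depths, even when a coarse contour check removes almost none. Bottom samples probably cross the cutoff through small errors, although findings vary between datasets.

**2. Does that apply here?**

It does not. Every tow lies at least 3,300 m above the bottom, far beyond ordinary depth or grid errors.

**3. What should he do?**

He should apply the filter as planned, with both depths positive downward, confirm that it removes nothing, and proceed.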